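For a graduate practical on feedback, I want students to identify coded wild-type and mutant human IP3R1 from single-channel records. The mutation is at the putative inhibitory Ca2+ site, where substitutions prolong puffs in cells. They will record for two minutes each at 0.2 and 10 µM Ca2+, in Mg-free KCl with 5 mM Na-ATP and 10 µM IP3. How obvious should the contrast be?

You are moving a phenotype out of the cell into a solution where one regulator is much more abundant. A difference seen while that regulator is partly engaged need not survive when it is fully engaged, because the protein's other sensitivities can change with it.

Most cellular ATP is bound to magnesium, whereas yours will be largely free, and free ATP is what tunes this receptor. At 5 mM, expect the mutant to shut down like wild type. Why it does so is uncertain, but adjusting IP3 won't help. Your students would be guessing, and might decide that the site has no role in feedback.

Build the exercise around 100 µM Na-ATP, close to the EC50, and 1 µM IP3. Change the Ca2+ points too, because activity now peaks at 1–10 µM and the mutant's excess activity appears above that. Pilot 30, 100 and 300 µM, using a chelator and measuring free Ca2+ at each ATP level. Give the class one point at the peak and one on the wild-type falling limb, pool their recordings, and have them repeat the comparison at 5 mM ATP.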